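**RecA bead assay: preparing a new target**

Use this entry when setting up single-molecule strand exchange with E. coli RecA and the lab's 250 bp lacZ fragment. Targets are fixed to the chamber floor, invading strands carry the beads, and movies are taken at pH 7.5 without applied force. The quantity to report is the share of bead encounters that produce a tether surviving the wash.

Give the target two single-stranded tails, because short blunt duplexes hardly react under these conditions.

1. Prepare a 5′-anchored 250-nucleotide strand fully complementary to the invader, so both ends can pair with it.
2. Anneal a centered 176-nucleotide outgoing strand. The resulting 37-nucleotide tails probably ease invasion.
3. Gel-purify the hybrid, since bare anchor strands can capture beads without exchange.
4. Test it with and without RecA, because yields are not widely established. Expect stable tethers from roughly 10–20% and 1% of encounters, respectively.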